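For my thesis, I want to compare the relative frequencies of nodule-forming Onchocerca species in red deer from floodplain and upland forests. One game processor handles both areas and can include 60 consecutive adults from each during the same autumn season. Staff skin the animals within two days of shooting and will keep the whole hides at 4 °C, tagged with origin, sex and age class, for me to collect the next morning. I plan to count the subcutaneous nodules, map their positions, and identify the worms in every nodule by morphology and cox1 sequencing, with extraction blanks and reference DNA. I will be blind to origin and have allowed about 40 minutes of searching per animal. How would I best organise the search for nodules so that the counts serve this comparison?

Skinning splits an animal through the very layer you want to search. Some subcutaneous tissue comes away with the hide, and the rest stays on the carcass with the fat and fascia. A nodule can go either way, so even a perfect search of the hide counts only part of the infection.

Would that loss be even across species? It is unsafe to assume so, because these worms favour different sites. Onchocerca flexuosa occurs mainly over the back and flanks, while O. jakutensis favours the outer thigh and hindquarters, and the tissue does not separate identically everywhere. A species whose nodules tend to remain on the fascia would look rare or absent. Using one processor does not cancel this, since losing most of one species could conceal a real difference between forests, and differences in fatness could shift the skinning plane and create a false one. I cannot tell how large the loss is, and the hides alone could never tell you.

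The other risks are smaller. A few days of chilling should leave fibrous nodules recognisable and cox1 amplifiable. Consecutive adults from one season limit selection, recorded age and sex allow adjustment, and blinding protects against uneven effort. Sequencing every nodule with controls makes identification sound, but only for the nodules that reach you.

I would therefore organise the search around both surfaces of each animal. Arrange to examine the carcass after skinning and before trimming, under the same blind code as its hide, even though this means attending on skinning days. Spend about 15 minutes inspecting and palpating the carcass and 25 on the flesh side of the hide, following the same fixed body regions and recording the surface for every nodule. Use the first few animals to check that this timing allows full coverage. If carcass access proves impossible, describe your result as the species composition of nodules recovered from hides, since it may not represent the deer.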